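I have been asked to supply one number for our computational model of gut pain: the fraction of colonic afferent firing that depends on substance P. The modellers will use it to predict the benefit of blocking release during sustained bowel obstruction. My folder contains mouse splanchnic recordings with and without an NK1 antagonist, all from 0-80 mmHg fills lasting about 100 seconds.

A quick subtraction would give nearly zero and make release blockers look useless, because brief fills recruit no detectable substance P component. Prolonged, strong distension should reveal roughly a third.

I need new recordings at 1 mL/h: two 0-40 mmHg references, then antagonist or vehicle, then one 0-120 mmHg ramp lasting about 10 minutes. I will divide firing above rest by the second reference's peak increase and calculate 1 − (mean antagonist curve area / mean vehicle curve area). Evidence is sparse and the pressure supraphysiological, so I will label my estimate protocol-specific.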